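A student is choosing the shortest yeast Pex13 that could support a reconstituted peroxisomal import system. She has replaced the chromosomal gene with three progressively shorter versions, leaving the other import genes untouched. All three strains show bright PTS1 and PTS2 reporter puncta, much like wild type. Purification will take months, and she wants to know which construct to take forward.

**1. The usual choice is the shortest construct with normal puncta. What is the flaw?**

Cells can have far more Pex7, the reusable PTS2 carrier, than import requires. Spare and newly made carrier may sustain delivery even if a truncation cripples recycling. Her reconstituted system may lack that cushion.

**2. What should she do before choosing?**

She should lower Pex7 in wild type and each truncation, using a tetracycline-responsive riboswitch just upstream of its start codon. Tenfold is a starting point based on limited evidence, so she must confirm that wild type still imports and that immunoblots show matched levels. She should then compare organelle-to-cytosol fluorescence for both reporters at both Pex7 levels, including a Pex7 knockout. At native expression, she should also compare organelle-pellet Pex7 with total Pex7, since enrichment suggests trapping.

**3. Which construct should she purify?**

She should take the shortest that matches wild type in both tests. If only PTS2 import falls behind after depletion, the missing segment is required when carrier is limiting and should stay.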